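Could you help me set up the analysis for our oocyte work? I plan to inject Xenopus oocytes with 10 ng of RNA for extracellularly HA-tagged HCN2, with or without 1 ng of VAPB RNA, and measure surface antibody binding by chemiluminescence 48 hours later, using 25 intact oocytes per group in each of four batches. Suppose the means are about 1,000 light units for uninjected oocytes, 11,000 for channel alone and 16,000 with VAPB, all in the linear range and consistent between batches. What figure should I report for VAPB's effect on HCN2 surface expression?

The uninjected oocytes tell you how much light comes from nonspecific antibody binding and the detection system. That background is present in both injected groups, so subtract it before taking a ratio. Channel alone then gives 11,000 − 1,000 = 10,000 specific units, and channel with VAPB gives 16,000 − 1,000 = 15,000. The ratio is 1.50. Dividing the raw means would give 1.45 and slightly understate the effect.

The readings are in the linear range, and an extracellular tag on intact oocytes reports channel at the plasma membrane, so this ratio is a fair measure of relative surface expression. The VAPB group does receive more RNA in total, but the difference is only 11 ng against 10 ng. Any competition for translation should be small and would tend to lower HCN2, so it would not explain a 50% rise.

For the analysis, do the calculation separately within each batch, using that batch's own uninjected mean as background and its own channel-alone mean as the reference. This gives four fold changes. Oocytes from one batch share a donor and handling, so treat the batches as your independent replicates, with n = 4. Take the logarithms of the four ratios, calculate their mean and 95% confidence interval, and convert back to fold changes. A one-sample t-test of those log ratios against zero gives the corresponding P value. The interval has to come from your batch data, as the overall means alone cannot supply it. For the plot, show the individual normalised oocytes with the four batch means overlaid, and state that there were 25 oocytes per group per batch.

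Report that VAPB increased background-corrected HCN2 surface expression about 1.5-fold, a 50% increase over channel alone.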